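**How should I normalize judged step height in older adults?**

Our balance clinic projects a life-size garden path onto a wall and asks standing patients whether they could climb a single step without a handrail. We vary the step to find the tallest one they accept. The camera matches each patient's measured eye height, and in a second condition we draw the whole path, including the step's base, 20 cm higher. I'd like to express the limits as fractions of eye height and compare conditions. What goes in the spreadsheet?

**Best answer**

You need two eye-height columns, and one requires a new measurement. The first is camera height less the path's rise. Used alone, it could make patients seem bolder on the higher path when their criterion hasn't changed. People viewing a picture can feel that their eyes are level with a point far from its geometric horizon, and that point can creep upward when the ground does.

For the second column, show both paths again after the climbing judgments, using one step size and the same standing position. Ask each patient to guide a horizontal line to their apparent eye level. Average six tries per path, three descending and three ascending. Mix the order, and add blank projections to spot habitual high or low settings.

Then calculate:

Subjective eye height = (line's height on the wall above that condition's step base) × (simulated step distance) ÷ (distance to the wall).

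Divide each step limit by both heights, and report both ratios with confidence intervals for the within-patient change. Scaling to subjective eye height is tentative even for doorways, so check whether it actually gives the steadier ratio for steps.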